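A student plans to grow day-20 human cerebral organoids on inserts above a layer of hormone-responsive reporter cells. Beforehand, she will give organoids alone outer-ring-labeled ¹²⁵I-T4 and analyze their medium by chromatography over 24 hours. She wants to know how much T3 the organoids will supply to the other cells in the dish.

**1. When does sampling only the medium mislead, and does it here?**

It misleads when the question is whether young cerebral organoids contain deiodinase-2. At day 20, they can release no detectable labeled T3 even though their sonicates convert T4, so an empty medium cannot show that the enzyme is absent. This student, however, is asking what reaches neighboring cells. Those cells receive hormone through the medium, which makes it the right sample whatever happens inside the tissue. A sonicate would give enzyme capacity, which cannot tell her how much is delivered.

**2. How should she measure the supply?**

She should purify the tracer on LH-20 on the day of use and add it at the T4 concentration intended for the co-culture. Organoid age, organoid number, medium and volume should also match that experiment. Tissue-free wells with inserts go alongside, to account for tracer impurities and spontaneous breakdown.

At several times up to 24 hours, she collects medium from separate wells, separates T4, T3 and iodide by chromatography, and counts each peak. She then finds the fraction of total counts in T3 and subtracts the matching blank fraction to obtain f:

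Net pmol T3 released = 2 × f × total pmol T4 supplied.

The factor of two is needed because half the conversions remove the labeled iodine and leave unlabeled T3. Dividing by the medium volume gives the total concentration of released T3.

**3. What should she conclude if the T3 peak does not exceed the blank?**

That would be unsurprising at this age, and it would answer her question: any T3 supplied under these conditions is below her detection limit. It would justify no claim that the enzyme is missing. She should go ahead with medium sampling and report either the amount released or that upper limit.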